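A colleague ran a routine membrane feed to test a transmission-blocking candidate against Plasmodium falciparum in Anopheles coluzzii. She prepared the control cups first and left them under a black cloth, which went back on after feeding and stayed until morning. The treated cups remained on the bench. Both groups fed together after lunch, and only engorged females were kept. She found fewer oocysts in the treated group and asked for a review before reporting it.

This result cannot yet be credited to the candidate, because only the controls were covered. Darkness from a few hours before feeding until the next morning increases both the proportion infected and the oocyst load. Feeding together and keeping engorged females seem sufficient, but the difference arises even when timing and meal size match. The cloth could explain some or all of the apparent blocking.

She should repeat the assay with all cups dark for three hours beforehand, under foil at the feeder, and in opaque containers for about 18 hours afterwards, followed by the usual 12:12 cycle. Temperature and humidity should match inside the containers.

She should then report 100 × (1 − treated/control) for prevalence and intensity, alongside the control values. These should reach at least 50% and five oocysts per midgut.

No published correction factor can rescue the first run, since the effect is documented in only one laboratory. Splitting untreated mosquitoes between covered and uncovered cups over several feeds would show its size here.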